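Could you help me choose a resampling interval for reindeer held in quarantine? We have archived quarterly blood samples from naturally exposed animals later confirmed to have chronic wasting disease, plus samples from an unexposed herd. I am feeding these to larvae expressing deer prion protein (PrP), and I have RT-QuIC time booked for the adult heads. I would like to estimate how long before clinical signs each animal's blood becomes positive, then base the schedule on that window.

The usual approach would date conversion from the first bleed giving RT-QuIC-positive fly heads, but that date may never come. Although infected brain produces seeding in these flies, infected blood can hasten climbing loss and death without it. Your detection window would look falsely short or absent.

Establish each bleed's status from the living flies instead.

1. Feed it to PrP flies and driver-matched non-PrP flies. Include buffer, known infected blood and uninfected blood, matching anticoagulant, fraction and storage.
2. Repeatedly score three vials of 15 age-matched, mated females as (N + top − bottom)/(2N), using the total and the zone counts after tapping down. Fit each vial's slope against age.
3. Call a presumptive positive when only PrP flies decline significantly faster than their uninfected-blood controls. Shortened survival supports this, and negative fly RT-QuIC cannot cancel it.
4. Treat conversion as lying between the last undetected bleed and the first positive one.

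Early samples give weaker effects, and no cutoff is validated. Fix your rule using known donors and check it on a separate blinded panel before building a schedule. "Not detected" should never by itself release an animal.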